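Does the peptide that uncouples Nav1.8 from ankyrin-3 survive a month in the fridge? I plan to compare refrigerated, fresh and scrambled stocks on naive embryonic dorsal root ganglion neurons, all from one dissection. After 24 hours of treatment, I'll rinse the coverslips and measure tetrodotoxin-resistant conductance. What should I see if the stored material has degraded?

**Best answer:** Variation between cultures would be most people's worry, but your single dissection keeps it out of the comparison.

Look instead at how little these cells are being asked to do. Defects often stay invisible until the affected process is pushed. Yeast that store only steryl esters look nearly normal without the fat-droplet protein seipin at 30°C, but clearly abnormal at 37°C, probably in part because they have more to package.

Your unchallenged neurons will give three similar groups whether the stock degraded or not, and you might call it as good as fresh. Even intact peptide reduces conductance only in sensitized or injured neurons.

Finish the pretreatment, add 250 µM 8-Br-cAMP for 30 minutes at 37°C, and patch at once. Check against unstimulated scramble that conductance rose. Fresh peptide should now fall below stimulated scramble, while fully degraded material should match that control.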